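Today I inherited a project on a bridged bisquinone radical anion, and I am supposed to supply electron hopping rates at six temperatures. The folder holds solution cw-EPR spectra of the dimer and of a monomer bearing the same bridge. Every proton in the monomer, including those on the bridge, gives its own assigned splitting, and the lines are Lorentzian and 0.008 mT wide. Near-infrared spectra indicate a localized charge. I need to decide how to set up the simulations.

An EPR line width can contain unresolved proton couplings, which hopping averages just as it averages visible ones. When that happens, fixing the apparent monomer width distorts the rate, and I would need ENDOR couplings and a refitted residual width. Here, however, every proton already has a resolved splitting, so nothing significant hides inside the lines. I will put all the measured couplings into an ordinary two-site exchange model, fix the monomer's width at each temperature, and fit only k to the dimer. There is no reason to add ENDOR.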